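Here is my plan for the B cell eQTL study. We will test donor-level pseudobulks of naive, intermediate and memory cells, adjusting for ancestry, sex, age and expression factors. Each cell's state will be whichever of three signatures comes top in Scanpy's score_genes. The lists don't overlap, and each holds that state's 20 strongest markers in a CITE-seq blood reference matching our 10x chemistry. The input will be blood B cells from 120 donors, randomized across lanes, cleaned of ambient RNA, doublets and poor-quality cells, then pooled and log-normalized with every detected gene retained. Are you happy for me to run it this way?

Randomizing 120 donors across lanes protects against confounding genotype with batch, and removing ambient RNA and doublets deals with the obvious sources of mixed profiles. Donor-level pseudobulks are the right unit, and the covariates are sensible. That leaves the question of which cells enter each pseudobulk.

Taking the top score assumes that the three scores share a zero and a scale. Do they? The function score_genes subtracts the mean expression of control genes from that of the signature, drawing controls from the same expression bins. By default there are 25 bins of roughly equal gene count. With every detected gene retained, perhaps 20,000, the top bin holds about 800 genes, ranging from moderately expressed to extremely abundant.

Many strong B cell markers will land in that bin, where matching is loosest. An abundant gene such as IGHM or MS4A1 can exceed its controls across several states. Each list therefore acquires its own offset, depending on which genes it contains, and nothing equalizes the spread of the scores either. That matters little when ranking cells on one signature, but it can decide which of three signatures wins.

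Does the quality of the lists rescue this? Equal length, no overlap and matched chemistry make them good markers without calibrating them against each other. Intermediate cells lie between the other two states, so even a modest offset could move many of them, or draw their neighbours into the intermediate class.

Would the downstream model repair the damage? Expression factors may absorb some variation in mixture, but they cannot return cells to the right pseudobulk. A naive-specific eQTL could appear shared, and a real intermediate effect could be diluted. I cannot tell how large the error would be, but the pipeline would give no warning. Standardizing each score would also make the boundaries depend on how common each state is.

I would change the labelling before running it. Transfer state labels from your CITE-seq reference with a classifier trained on its annotated B cells, then build the pseudobulks and test them as planned.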